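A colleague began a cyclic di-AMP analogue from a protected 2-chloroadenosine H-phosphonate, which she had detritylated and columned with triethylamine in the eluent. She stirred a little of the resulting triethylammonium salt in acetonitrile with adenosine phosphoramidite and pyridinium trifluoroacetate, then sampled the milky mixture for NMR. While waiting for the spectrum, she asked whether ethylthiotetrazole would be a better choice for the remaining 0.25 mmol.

The milkiness deserves attention first. It suggests that much of the H-phosphonate never dissolved, in which case a different activator, or more of the first, is unlikely to help. By starting from detritylated material, she bypassed an acid and pyridine sequence that can also improve solubility.

Assuming her protecting groups survive acid, she should restore it. The remaining salt needs 3 mL of dichloromethane, 45 µL of water and 3 mL of 6% dichloroacetic acid in dichloromethane for ten minutes, followed by 0.36 mL of pyridine. She should evaporate and dry the residue by three anhydrous acetonitrile co-evaporations. Another column could regenerate the triethylammonium form and remove pyridinium dichloroacetate, the likely activator.

Once the residue gives a clear solution at about 0.4 M in dry acetonitrile, she can add 1.3 equivalents of amidite solution alone, reaching 2.5 mL in total. This advice rests on narrow, qualitative evidence, so after ten minutes she should verify the phosphite triester near 140 ppm before adding oxidant.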